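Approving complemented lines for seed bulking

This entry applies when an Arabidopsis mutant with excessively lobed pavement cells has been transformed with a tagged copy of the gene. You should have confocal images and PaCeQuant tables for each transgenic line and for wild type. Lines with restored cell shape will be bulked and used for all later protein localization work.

1. Inspect outline overlays for missed or split cells. Software can lose large, highly lobed cells, making partial rescue look complete.
2. Blind to line, trace every complete, in-focus cell touching each image's diagonal. Reanalyzing the automated table cannot recover omitted cells.
3. Compare area, circularity and solidity with wild type by both methods, using plants as replicates, because the bias in your images is unknown. Where they disagree, trust the tracings.
4. Approve a line only if the traced confidence interval excludes meaningful residual lobing, since overlap alone cannot establish rescue.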